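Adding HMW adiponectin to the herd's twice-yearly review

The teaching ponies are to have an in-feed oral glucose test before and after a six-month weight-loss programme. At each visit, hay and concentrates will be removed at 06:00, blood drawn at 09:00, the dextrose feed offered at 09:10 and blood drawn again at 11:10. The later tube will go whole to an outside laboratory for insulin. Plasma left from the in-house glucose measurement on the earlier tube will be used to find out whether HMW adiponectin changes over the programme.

Use the leftover plasma as planned. Spare plasma from a glucose test misleads when it comes from the two-hour draw, at which median HMW adiponectin across horses and ponies is roughly 20–50% above rest. Here it comes from the 09:00 tube, taken after three hours without feed and before the meal. It is a resting sample at both visits, so an ordinary paired comparison applies.

1. Follow the same timetable at each visit. It already provides matching resting conditions, and the ponies need no additional draw or separate sampling day.

2. Label each tube with the pony, date and clock time. This lets anyone using the freezer later see where the sample fell in the morning's work.

3. Separate the 09:00 plasma, take what is needed for glucose, and freeze the remainder in aliquots according to the adiponectin kit's instructions. Aliquots allow a repeat assay without another thaw of the same portion.

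4. Send the 11:10 sample for insulin as usual. It falls two hours after the meal is offered, which is the right time for that response.

5. Assay each pony's two 09:00 samples in duplicate on the same plate. This keeps differences between plates out of the within-pony change.

6. Subtract each pony's starting concentration from its six-month concentration. Use the values as measured, since a meal offered after collection cannot have affected them.

7. Summarise the paired changes with a confidence interval, and describe the feed withdrawal in the report so that readers can compare like with like. Enter the result in the herd review as the change in resting HMW adiponectin.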